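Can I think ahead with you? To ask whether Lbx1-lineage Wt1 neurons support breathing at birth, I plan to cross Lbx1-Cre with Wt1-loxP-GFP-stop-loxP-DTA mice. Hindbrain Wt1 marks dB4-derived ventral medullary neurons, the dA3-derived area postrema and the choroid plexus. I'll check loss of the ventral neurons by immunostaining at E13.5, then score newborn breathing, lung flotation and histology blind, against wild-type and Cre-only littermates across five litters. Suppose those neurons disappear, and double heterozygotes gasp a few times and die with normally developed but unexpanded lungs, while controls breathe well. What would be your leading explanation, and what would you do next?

A cell in this cross dies only if it has expressed Lbx1-Cre, removing the stop cassette, and also transcribes Wt1. Ventral dB4 neurons meet both conditions. The dA3-derived area postrema and the choroid plexus arise outside the Lbx1 lineage, so they should keep the stop cassette. Dying neighbours pose little danger because the toxin's A chain cannot enter cells on its own. Losing these structures would require substantial ectopic recombination, which is unlikely and easily checked in the planned sections.

The diaphragm raises a similar question, since its muscle precursors express Lbx1. However, Wt1 there chiefly marks mesothelium and connective tissue, a separate lineage, so it should be spared. Spinal dI6 Wt1 neurons do meet both conditions and will probably be lost, but their known role is locomotor coordination, making them a less likely cause of fatal apnoea.

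The fetus can tolerate a defective respiratory circuit while the placenta supplies oxygen. At birth it needs sustained inspiratory drive, and a few gasps with normally formed but unexpanded lungs fit a failure of that drive.

The leading explanation is therefore central respiratory failure from loss of Lbx1-lineage Wt1 neurons, most probably the ventral medullary group. Next, record C4 phrenic output in E18.5 brainstem–spinal cord preparations, before postnatal hypoxia intervenes, including DTA-only littermates. Absent or severely disordered output, with normal diaphragm contraction on nerve stimulation, would confirm a central defect. Simultaneous medullary recording would distinguish failed rhythm generation from failed transmission.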